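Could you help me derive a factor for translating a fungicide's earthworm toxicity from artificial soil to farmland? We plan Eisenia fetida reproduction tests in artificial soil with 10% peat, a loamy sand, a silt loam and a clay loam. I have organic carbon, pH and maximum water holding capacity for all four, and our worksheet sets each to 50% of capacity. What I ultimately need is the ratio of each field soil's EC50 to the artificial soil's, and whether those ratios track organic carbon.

The usual approach is to wet everything to 40–60% of capacity and divide the EC50s, but those ratios can mix drought stress with chemistry. That range suits artificial soil, whereas a fine soil can sit around −1,600 hPa even at 60%, dry enough to halt cocoon production. Match matric potential before estimating any factor.

1. Pack three samples of each sieved soil as in your vessels, and determine dry bulk density.

2. Saturate them, then measure equilibrium water contents from pF 0 to at least 2.5 using a suction table and pressure plate. Here pF is log10 of suction h in hPa.

3. Fit volumetric content by least squares to θ = θr + (θs − θr)/[1 + (αh)^n]^(1 − 1/n), where θr and θs are residual and saturated contents, and α and n describe shape. Aggregated soils may need a weighted sum of two curves.

4. Adopt your artificial soil's pF at 55% of capacity as the shared target. Expect about 1.6, or −40 hPa.

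5. Convert each soil's θ there to w = θ × water density/dry bulk density. The water needed, including dosing solution, is dry mass × (w − existing gravimetric content). Your field soils may require 65–80% of capacity. Accepting and documenting this is the most important change to your worksheet.

6. Blend the fungicide into nearly dry soil, then finish watering vessel by vessel, since stirring wet soil compacts it.

7. Check worm-free vessels after two days, ideally for suction too, and hold water content within 10% of target.

Compare control reproduction across soils, then fit the EC50s and report their ratios with confidence intervals. The controls matter because pF 1.6 rests on few soils and is not a proven optimum. Toxicity may still differ severalfold, but four soils cannot reliably separate the influence of carbon from that of pH.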